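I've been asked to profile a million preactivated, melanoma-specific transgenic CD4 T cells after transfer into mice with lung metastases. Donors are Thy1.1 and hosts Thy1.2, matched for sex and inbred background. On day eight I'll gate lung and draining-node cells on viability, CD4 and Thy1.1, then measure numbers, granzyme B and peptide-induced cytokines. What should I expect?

Rejection is the obvious fear, but it's unlikely over eight days in such closely matched mice. I'm less comfortable that a cell must give one particular signal to be counted at all. A fixed cutoff can erase a whole class while leaving a convincing picture. In ultrasound vessel mapping, keeping just the brightest microbubble echoes can remove an entire faint layer of vessels, probably because clutter crowds it out.

My missing layer would be CD4-negative donors, which can be plentiful by a week in this model, more so in lung than node. They happen to be richer in granzymes and better at killing, but poorer at co-producing IFN-γ and TNF-α. So I expect tidy plots showing too few donors, too little cytotoxic potential and too much polyfunctionality, especially in lung.

Stretching the gate to CD4-dim events won't reach them. I'll define donors as live Thy1.1-positive singlets, using tumour-bearing mice without transferred cells to place the boundary. Then I'll divide them by CD4, take the proportions from unstimulated aliquots, and report every readout for all donors and both subsets.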